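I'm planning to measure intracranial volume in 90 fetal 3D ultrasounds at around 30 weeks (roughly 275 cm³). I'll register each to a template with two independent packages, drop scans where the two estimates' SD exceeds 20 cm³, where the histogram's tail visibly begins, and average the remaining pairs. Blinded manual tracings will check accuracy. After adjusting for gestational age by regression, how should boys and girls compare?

I'll start with what each step does besides its job. The gel only couples sound, and ordinary probe pressure may alter head shape slightly but barely changes volume. The template could pull estimates toward its own size, yet registration allows scaling, so I would expect slight shrinkage of a sex difference at most. The manual tracings would reveal substantial compression.

The cutoff also selects fetuses, which makes me wonder whether it preferentially removes large, shadowed heads. An SD of 20 cm³ between two estimates means they disagree by about 28 cm³, a tenth of the volume, which suggests failed registration. To erase a sex difference, exclusions would have to be numerous and strongly tied to size or sex. The sexes overlap widely, and losing a few tail scans should move the contrast by only roughly 1 to 2 cm³, so another sensible threshold should give much the same estimate.

I expect boys to average modestly larger after age adjustment, by roughly 3 to 6%, or 8 to 16 cm³. Assuming balanced groups and a residual SD near 25 cm³, the standard error will be about 5 to 6 cm³, so the direction should show, although significance could be borderline.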